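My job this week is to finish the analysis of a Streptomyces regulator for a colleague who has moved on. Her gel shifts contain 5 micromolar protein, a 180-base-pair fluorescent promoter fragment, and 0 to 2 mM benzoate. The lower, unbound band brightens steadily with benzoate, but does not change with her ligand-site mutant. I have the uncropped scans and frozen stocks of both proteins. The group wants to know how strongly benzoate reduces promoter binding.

The natural first move is to plot one minus free probe and call it bound. But that counts precipitated DNA as complex, so benzoate could look like an inducer just by preventing aggregation. Her mutant can't reassure me, because either action needs benzoate to bind.

I'll start by measuring the free band, discrete shift, well, and smear separately. Each gets divided by the probe-only lane total, so that lost material shows up as a deficit. If the shift falls as free probe rises, release is plausible. If only the well signal or deficit falls, I'm probably seeing solubilization.

At the bench, I'll titrate an unrelated 180-base-pair fragment to check specificity. I'll also compare signal before and after spinning each protein, with and without DNA and benzoate.

Then I need replicate thermophoresis curves on cleared mixtures with no additive, saturating benzoate, and a confirmed nonbinding analogue. Large losses would mean lowering protein or changing buffer first. Kd(benzoate)/Kd(no additive) must stand clearly above both the scatter and the analogue's ratio before I report weaker binding.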